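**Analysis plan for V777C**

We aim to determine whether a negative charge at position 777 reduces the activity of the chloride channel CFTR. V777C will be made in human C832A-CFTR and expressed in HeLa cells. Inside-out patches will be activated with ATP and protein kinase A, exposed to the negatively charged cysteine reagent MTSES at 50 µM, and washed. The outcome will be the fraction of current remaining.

Assigning any lasting loss to position 777 would ignore the background construct. In inside-out HeLa patches, 50 µM MTSES strongly and irreversibly inhibits C832A-CFTR alone, while the positive reagent MTSET increases its current two- to threefold.

Since results are not uniform across labs, we will first expose our parent construct to MTSES or vehicle, using the mutant's exact protocol. Strong parental inhibition will send us to another background, checked the same way, because our question requires negative charge. Otherwise we will proceed, scoring V777C as responsive only if its remaining fraction clearly differs from the parent's.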